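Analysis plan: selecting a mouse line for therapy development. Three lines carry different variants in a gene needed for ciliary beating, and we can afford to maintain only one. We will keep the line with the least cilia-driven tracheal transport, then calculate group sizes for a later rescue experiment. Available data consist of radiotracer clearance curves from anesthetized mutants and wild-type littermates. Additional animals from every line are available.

We will remeasure every line and its controls, depositing tracer and imaging immediately after euthanasia, horizontally at 37°C. Selection will use 100 × mutant initial slope/control initial slope, and power calculations will use these measurements' variance. Complete immotility should produce a nearly total deficit, whereas breathing can shrink it to about a fifth. Existing curves cannot be corrected by subtraction, because airflow contributes mainly when cilia fail. Since reports conflict, we will first confirm that euthanasia largely spares wild-type clearance and virtually abolishes it in known immotile mice.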